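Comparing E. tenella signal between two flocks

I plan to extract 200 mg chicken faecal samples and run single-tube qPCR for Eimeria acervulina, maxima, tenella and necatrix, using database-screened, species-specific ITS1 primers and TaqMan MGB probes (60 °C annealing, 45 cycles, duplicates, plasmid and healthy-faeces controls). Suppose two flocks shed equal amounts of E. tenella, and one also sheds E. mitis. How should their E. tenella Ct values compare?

Let's ask what E. mitis could use up, starting with the extraction. At a fairly heavy 100,000 oocysts per gram, our 200 mg holds 20,000 oocysts. With a few tenths of a picogram each, we add roughly 5 ng of DNA beside micrograms from bacteria, feed and host. Even ten times that would barely affect column capacity or the PCR background.

Next we look inside the tube. Multiplexed targets share polymerase and nucleotides, so an abundant one can suppress a scarce one by reaching plateau first. But it must amplify to do so, and we have no E. mitis primers. Stray binding to a few thousand genomes can't appreciably deplete roughly a trillion or more copies of each primer.

Could it cross-react? ITS1 differs substantially between these species, and a false signal needs both screened primers and the mismatch-sensitive MGB probe to bind at 60 °C. To advance Ct by one cycle, that signal would have to rival the true E. tenella signal, which is very unlikely.

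So, with comparable recovery and inhibition, we expect essentially the same E. tenella Ct in both flocks, within ordinary scatter of roughly half a cycle to a cycle. The E. mitis goes undetected.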